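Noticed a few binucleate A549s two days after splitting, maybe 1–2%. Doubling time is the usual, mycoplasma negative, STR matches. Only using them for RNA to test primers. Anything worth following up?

No, 1–2% binucleate cells is unremarkable for A549. It is an aneuploid tumour line in which cytokinesis occasionally fails, and cells just finishing division can also look binucleate. Normal growth, a negative mycoplasma test and a matching STR profile cover the checks that matter, and those few cells won't affect primer testing.

Go ahead and harvest at around 70–80% confluence. One well of a 6-well plate should give plenty of RNA. Include a DNase step and a control without reverse transcriptase so that genomic DNA doesn't mislead you. I'd only look again if the proportion climbed over several passages or growth slowed.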